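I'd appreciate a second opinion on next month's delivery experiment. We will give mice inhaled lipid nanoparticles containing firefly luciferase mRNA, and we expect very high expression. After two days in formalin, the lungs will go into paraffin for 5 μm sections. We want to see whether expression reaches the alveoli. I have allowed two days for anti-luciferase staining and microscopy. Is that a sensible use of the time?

Yes, keep both days. Staining can be an avoidable delay when the reporter is a strongly expressed fluorescent protein, since those can stay visible in paraffin-embedded mouse lung. Even that works better in some labs than others and needs checking against antibodies. Your reporter is luciferase, which makes light through an enzymatic reaction with luciferin. It has no native fluorescence that would reveal the expressing cells on an unstained slide.

On the first day, dewax and rehydrate your sections, perform the retrieval recommended for your antibody, and block. Use an anti-luciferase primary validated for paraffin sections and leave it on overnight at 4°C. Include a known positive sample and lung from a mouse given particles without luciferase mRNA, which will show background staining and tissue autofluorescence.

On the second day, wash, apply a fluorescent secondary, wash again and mount with DAPI. Image the samples and controls with the same settings. Judge alveolar delivery from cells whose antibody signal clearly exceeds that in the negative lung.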